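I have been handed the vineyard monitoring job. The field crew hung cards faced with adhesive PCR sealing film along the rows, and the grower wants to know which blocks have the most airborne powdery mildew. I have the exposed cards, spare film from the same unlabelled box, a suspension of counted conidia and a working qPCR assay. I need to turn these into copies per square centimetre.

These numbers arise when conidia hit glue, stick, and later break open in a tube, releasing DNA for the assay. Anything lost before lysis will look like cleaner air.

That rules out my first instinct, which was to soak the cards in acetone or ethanol and extract whatever remained after evaporation. That route can leave no signal at all, whether through stranded spores, lost residue or glue interfering with cleanup. I will bead-beat the film itself, which should yield roughly what free spores do.

Everything then depends on the adhesive holding together. Microseal 'B' does, but my box has no label, so I will beat a spiked spare, look for clumps of shed glue and confirm that it amplifies.

For each extraction I will bend a 3 × 1 cm piece until just its edges meet, leaving the glue open to the beads. It goes into a PowerSoil Pro tube with 800 µL of lysis buffer. I will run two sets of three 45-second cycles at 4.5 m/s, pausing 15 seconds between cycles and icing after each set. Then I will finish the kit and elute in about 36 µL.

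Support for this approach is limited, and mildew may behave differently. Before touching the cards, I will dry tenfold dilutions of conidia on film overnight and process them with matching film-free aliquots, clean film and reagent blanks.

My standard curve, Cq = m × log10(copies) + b, gives efficiency as 10^(−1/m) − 1. Each extract holds 10^((Cq − b)/m) × elution volume / template volume copies. I want the ratio of film to film-free copies near one, and the smallest reliably positive load will be my detection limit.

If that holds, I will average several pieces per card to allow for patchiness and divide by 3 cm².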